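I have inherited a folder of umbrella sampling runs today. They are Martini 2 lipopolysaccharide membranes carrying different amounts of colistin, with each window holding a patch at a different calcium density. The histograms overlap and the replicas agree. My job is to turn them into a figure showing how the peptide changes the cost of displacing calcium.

Agreement isn't enough, because every replica could have frozen. This model's headgroup layer can solidify as calcium leaves, and colistin brings that on sooner, so I could get the trend backwards.

I'll first average lateral densities of calcium, core sugars and headgroup water over each window's last microsecond. Mobile water blurs, while frozen water leaves dots. Then I'll plot phosphate root mean square fluctuation against calcium density, using the unbiased, peptide-free membrane as my reference. Wherever dots appear and fluctuations fall, I'll mark the window frozen. I'll interpret only the range where every loading still moves.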